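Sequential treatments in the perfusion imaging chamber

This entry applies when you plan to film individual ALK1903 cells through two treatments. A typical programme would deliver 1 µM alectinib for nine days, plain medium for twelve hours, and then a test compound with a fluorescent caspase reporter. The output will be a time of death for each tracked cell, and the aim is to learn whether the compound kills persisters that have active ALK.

ALK phosphorylation in these persisters remains low after a day in alectinib-free medium and is back by about two weeks. Expect it to be low twelve hours after switching reservoirs.

1. Run spare vehicle chambers under the same flow, plus untreated parental cells and persisters on continuous alectinib. The caspase reporter tells you nothing about ALK.

2. Lyse a set when the compound arrives and blot phosphorylated and total ALK, pooling chambers if necessary. Their ratio, relative to parental, determines what you can claim.

3. Do not replace this with an ERK or AKT biosensor. Both pathways stay on in these cells while ALK is off.

4. When the ratio is low, blot another set at the last frame, and label the film "inhibitor-free perfusion, ALK phosphorylation still low at dosing".

5. To reach active ALK, first try longer washouts, sampling on days 0, 1, 3, 7 and 15. At the earliest recovery, film the compound with and without alectinib.

6. Include an alectinib-only chamber then, since tolerance may have lapsed. If those cells respond like parental cells, report the films as showing resensitised cells. If they remain tolerant, report the compound-only deaths as killing of persisters with active ALK.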